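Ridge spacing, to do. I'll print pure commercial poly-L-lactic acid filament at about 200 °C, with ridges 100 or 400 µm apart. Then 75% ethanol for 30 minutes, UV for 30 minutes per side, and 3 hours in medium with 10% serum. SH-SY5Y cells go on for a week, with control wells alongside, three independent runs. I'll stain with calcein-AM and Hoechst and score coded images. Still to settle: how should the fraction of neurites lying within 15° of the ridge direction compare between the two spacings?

Ridges align neurites by contact guidance: a growth cone that meets an edge tends to turn and follow it. SH-SY5Y neurites are typically tens of micrometres long, so mainly cells near a ridge are steered. At 100 µm spacing, no cell is more than about 50 µm from one. At 400 µm, a cell can be 200 µm away, and much of the surface is effectively unpatterned.

Could something leaching from the filament harm the cells and distort this? Pure PLLA prints routinely at 200 °C, barely degrades in a week, and gets ethanol and medium soaks first. Both spacings also share the same material, and calcein staining beside the control wells would show substantial toxicity. Impurities are unlikely to change the comparison.

I expect a higher fraction of neurites within 15° on the 100 µm ridges. Random orientation gives 30° out of 180°, or about 17%. Flat controls should sit near that, the 400 µm pattern modestly above it, and the 100 µm pattern highest.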